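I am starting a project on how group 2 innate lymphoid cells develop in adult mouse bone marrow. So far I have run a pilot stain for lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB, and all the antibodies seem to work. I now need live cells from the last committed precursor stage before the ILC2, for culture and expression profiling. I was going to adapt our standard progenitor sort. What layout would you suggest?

The most important change is to remove any α4β7⁺ gate. Cells turn this integrin down as they gain IL17RB, so a standard progenitor sort misses much of your stage. Keep IL18Rα⁺ cells, too, because that receptor is lost only after ST2 appears.

1. Gate live singlets lacking CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Take CD127⁺ CD135⁻ events, recording α4β7 and CD25 without selecting on them.
3. Choose the ST2⁻ IL18Rα⁺ population.
4. Sort its PD-1⁻ IL17RB⁺ quadrant, using fluorescence-minus-one controls for the cutoffs.

Backgate your pilot data to see how many of these cells the old layout would have discarded. Confirm in a spare aliquot that they lack T-bet and RORγt. Then grow some on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF, expecting mostly CD25⁺ ICOS-high ILC2s after five days.

This developmental order has only limited support so far, and bulk culture cannot show that each cell is committed. Use clonal assays if you need that claim.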